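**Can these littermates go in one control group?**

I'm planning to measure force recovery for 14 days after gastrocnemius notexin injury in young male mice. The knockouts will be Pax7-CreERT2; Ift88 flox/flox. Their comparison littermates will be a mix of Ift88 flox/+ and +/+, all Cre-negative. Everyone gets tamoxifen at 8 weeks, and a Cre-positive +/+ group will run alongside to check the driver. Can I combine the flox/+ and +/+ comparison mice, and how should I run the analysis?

Your flox/+ mice carry no Cre, so you can combine them with the Cre-negative +/+ mice. A floxed Ift88 allele keeps working until Cre recombines it, and tamoxifen cannot delete it alone. Both sets of animals have two functional copies.

Pooling causes trouble when the flox/+ mice are Cre-positive and receive tamoxifen. Their muscle stem cells then really do lose a copy. In young males with your injury and time window, their ciliation and strength recovery fall between wild type and knockout, so counting them as controls makes the knockout effect look smaller. None of your comparison mice is in that position.

You can run the experiment in the ordinary way:

1. Genotype every animal for Cre and Ift88, and spread litters across injury and testing days.
2. Give all groups the same tamoxifen course and the same interval before injury.
3. Confirm the deletion on uninjured myofibers from at least four mice per group. Stain for PAX7 and detyrosinated tubulin, count ciliated stem cells without knowing the genotype, and look for clear loss in the knockouts' per-mouse values.
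4. Measure tetanic force before injury and again at 7 and 14 days, keeping the operator blind and the stimulation settings constant.
5. Divide each post-injury value by the same animal's baseline.
6. Compare groups with a model that accounts for repeated measurements on each mouse, and report the differences with confidence intervals.
7. Show the Cre-positive +/+ group alongside the others. Comparing it with the Cre-negative mice reveals any effect of the driver, and comparing it with the knockouts isolates the effect of losing Ift88.

There is no partial-loss group in this design, so you need no extra breeding or separate flox/+ arm. Pool the Cre-negative littermates and proceed as planned.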